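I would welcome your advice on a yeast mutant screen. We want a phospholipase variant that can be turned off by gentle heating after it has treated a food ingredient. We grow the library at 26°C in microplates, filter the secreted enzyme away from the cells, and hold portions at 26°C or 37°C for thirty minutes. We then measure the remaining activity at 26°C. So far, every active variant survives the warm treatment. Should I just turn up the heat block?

Residual activity reflects how much enzyme escapes irreversible unfolding during the warm hold. For a fixed time in the same buffer, a hotter hold generally leaves less, so yes, turn it up.

Going hotter can mislead when the readout is the growth of living cells, which adapt to heat. Certain yeast boi1 mutants stop growing at 35°C but manage at 37°C, perhaps because increased PI(4,5)P2 helps their impaired lipid-binding domain. That kind of screen needs a 35°C plate. You remove the cells before heating and assay everything at 26°C, so a cellular response cannot compensate.

First, hold the parent filtrate for thirty minutes at temperatures from 40°C to 70°C in five-degree steps. Choose the highest temperature at which it keeps most of its activity, and screen the library there. After subtracting the blank, divide each variant's heated activity by its unheated activity. Keep those with good starting activity and a low ratio. Finally, retest them in your ingredient, and check that activity does not return after a day of cool storage.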